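Anyone expressing proteins would expect a T7 plasmid to stay quiet in E. coli that lacks T7 polymerase. It can nevertheless exceed native protein levels, possibly because host polymerase transcribes its many copies. In general, closing the main route leaves minor ones, and these can carry considerable traffic.

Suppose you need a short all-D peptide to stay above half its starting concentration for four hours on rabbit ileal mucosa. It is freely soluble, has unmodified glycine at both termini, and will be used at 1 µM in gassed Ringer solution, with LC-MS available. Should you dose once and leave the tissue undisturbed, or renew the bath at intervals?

A single dose assumes that every route of breakdown is closed, when one left open could drain the bath. D-substitution resembles omitting the polymerase, and end-trimming peptidases are the minor route. Exposure would be lower than recorded, making the peptide seem less potent.

Plan on renewal. Glycine cannot be made D, and on pig jejunum it can be removed from beside D-residues, so that half-life only about doubles. Other labs' findings are inconsistent, and rabbit tissue needs its own check.

1. Double the L form's half-life in comparable tissue, or provisionally use 80 minutes.
2. Take several pilot samples within two predicted half-lives, calibrating from 1% to above the dose.
3. Monitor products lacking either or both glycines, as the major one may differ from the L form's.
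4. Plot the natural logarithm of concentration against time. If it is straight, the half-life is −0.693/slope.
5. Renew the bath at intervals shorter than that half-life.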